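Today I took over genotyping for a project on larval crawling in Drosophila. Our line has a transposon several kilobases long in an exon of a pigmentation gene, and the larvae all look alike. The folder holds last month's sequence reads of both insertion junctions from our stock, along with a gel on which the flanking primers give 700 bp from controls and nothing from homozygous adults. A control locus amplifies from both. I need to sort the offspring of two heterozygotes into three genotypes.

A PCR reports the DNA actually present between its primers, whatever the stock record says. Trouble arises when an insertion is known only from its annotation. With ebony e^1, homozygotes can give a wild-type-sized band across the listed exon 2 site, making the e^11 deletion a safer target. Reports on that are mixed, so each stock needs its own check.

Ours has had that check. Both junctions were sequenced from these flies, and homozygotes lack the flanking product although their DNA amplifies. I can go ahead with the ordinary three-primer assay.

I will keep the two flanking primers and add one pointing outward from the transposon, positioned to give a junction product of about 400 bp. The extension time will be too short to cross the whole element. A 700 bp band alone means wild type, 400 bp alone means homozygous mutant, and both mean heterozygous.

Each run will include the three known genotypes, extracted like the larvae, and a water blank. I will repeat empty lanes and check that the totals approach 1:2:1.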